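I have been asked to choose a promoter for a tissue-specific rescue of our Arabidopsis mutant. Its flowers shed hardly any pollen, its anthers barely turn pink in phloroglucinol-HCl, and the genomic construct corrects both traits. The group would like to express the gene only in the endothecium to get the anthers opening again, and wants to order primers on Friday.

Has anyone actually seen these anthers stay shut? Phloroglucinol mainly detects coniferaldehyde residues, so pale anthers could retain lignin and open normally while their pollen aborts. Then I might be targeting the wrong tissue. The genomic rescue cannot decide this, since one gene can affect both traits independently. Before ordering, I will section stages 11 to 13, Alexander-stain intact anthers and image lignin autofluorescence, using three plants each of mutant and wild type. Closed or late-opening anthers holding pollen would support trying the endothecium. Timely opening with collapsed grains would send me towards pollen development.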